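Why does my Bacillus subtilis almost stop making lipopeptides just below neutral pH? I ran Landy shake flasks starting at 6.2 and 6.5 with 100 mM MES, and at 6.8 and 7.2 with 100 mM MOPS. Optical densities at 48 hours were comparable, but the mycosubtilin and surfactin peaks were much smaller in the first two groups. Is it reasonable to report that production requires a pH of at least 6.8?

Reporting that threshold could blame pH for something your buffer did. All your poor producers contained 100 mM MES, which can hold back both lipopeptides even when cells grow normally. For mycosubtilin, the penalty can be about sixfold relative to MOPS, easily enough to hide a good condition at 6.5.

Remake all four media with just 100 mM MOPS, adjusting pH at incubation temperature before sterile filtration. Expect a bit more drift, especially from 6.2. Do not mix the buffers, since that could suppress everything.

Keep one MES group at 6.5 and include unbuffered flasks. The evidence does not extend to every strain, so this is your own check. If MOPS restores production at 6.5, your threshold disappears. Showing that the cause is inhibition rather than drift would take pH-controlled cultures with and without MES.

Also, keep going past 48 hours. Measure pH, biomass and both products every 12 hours until at least 72. Surfactin can appear late and mycosubtilin may drop after peaking, so the best pH can depend on when you harvest.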